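Can preparing a sample spoil its measurement? I've been reading about oxidized glutathione in blood, where a protective reagent is extracted with dichloromethane before an enzyme assay. Samples then read low against unextracted standards, probably because traces of solvent slow the enzyme. More broadly, an early treatment can leave something behind that the calibration knows nothing about.

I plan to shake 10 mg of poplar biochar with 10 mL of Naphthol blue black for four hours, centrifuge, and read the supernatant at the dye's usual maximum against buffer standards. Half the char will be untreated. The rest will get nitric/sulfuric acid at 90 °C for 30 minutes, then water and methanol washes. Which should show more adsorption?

My treatment, too, could leave something in the measured liquid and weaken the signal. The acid step corresponds to the extraction, shed char fragments to the solvent, and dye absorbance to the enzyme's rate. I can't predict the true winner, but the oxidized char will probably look better than it is, since I count all lost absorbance as adsorption.

The chemistry differs, though. Char oxidized this hard can keep leaching after washing, and the leachate apparently binds dye, red-shifting its band by about 35 nm. Subtracting a char-only blank won't move the band back. Nor can I just follow the peak, since bound and free dye may absorb differently.

So I'll hold back the percentages and scan each supernatant, a matching char-only leachate and dye alone. If the blank-corrected band keeps its position and shape, I'll calculate adsorption. If it moves, I'll report the shift and leave that char unranked.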